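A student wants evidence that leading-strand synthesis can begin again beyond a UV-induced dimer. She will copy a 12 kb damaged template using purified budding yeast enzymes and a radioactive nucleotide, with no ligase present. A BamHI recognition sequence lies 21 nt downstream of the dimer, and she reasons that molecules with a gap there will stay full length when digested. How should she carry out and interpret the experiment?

**Question 1. Can she count all the resistant full-length DNA as re-primed?**

No. A single-stranded gap does protect the site, but some lagging-strand daughters also survive this near cut. Counting everything would overestimate restart.

**Question 2. What procedure gives the evidence she needs?**

She should remove the other fork's arm by cutting near the origin, gel-purify full-length DNA, and digest it with BamHI, adding DpnI for the last 5 min to destroy unreplicated methylated template. A native gel with a denaturing second dimension then distinguishes re-primed daughters, which have stalled and restart strands, from lagging-strand daughters, which have Okazaki fragments. The stalled and restart strands must disappear both in an undamaged control and in a control lacking Mcm10.

**Question 3. Should she add more enzymes?**

She should do so only if she needs cleaner material. Adding PmlI and AgeI, with sites extending to about 85 nt, removes nearly all the contamination, whether through distance or extra chances to cut, but sacrifices shorter gaps. For detection, she should keep the single cut and read the strands.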